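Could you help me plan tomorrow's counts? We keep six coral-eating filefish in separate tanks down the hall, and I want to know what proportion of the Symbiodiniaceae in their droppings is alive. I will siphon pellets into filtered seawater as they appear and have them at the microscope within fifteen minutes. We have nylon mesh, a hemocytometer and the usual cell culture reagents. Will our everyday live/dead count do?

Your pellets reach the microscope fresh in seawater, so an everyday trypan blue count is appropriate. Trouble arises with formalin-preserved feces, when people assume dyes are useless and count intact cells as living, even though these symbionts reportedly retain their staining difference after 10% formalin. You have no fixation step, so you need no fixed controls or storage checks.

Break up each pellet for about five seconds and strain it through 120 µm mesh followed by 20 µm mesh. Mix three parts filtrate with two parts 0.4% dye, keeping the salinity near that of seawater, and read it after five minutes. Over eight chamber counts, find the round 6–12 µm cells with a clear pyrenoid or accumulation body. Divide the number that stay golden-brown by the brown and blue cells together.

Run fresh healthy and heat-killed symbionts as ordinary stain controls, and report one proportion per fish. If you also want to know whether the cells can divide, set aside some unstained material for culture.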